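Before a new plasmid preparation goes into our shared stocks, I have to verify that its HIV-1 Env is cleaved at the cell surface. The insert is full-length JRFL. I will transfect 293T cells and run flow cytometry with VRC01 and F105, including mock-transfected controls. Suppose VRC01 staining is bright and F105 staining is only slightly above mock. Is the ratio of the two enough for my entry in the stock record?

I should use the VRC01/F105 ratio as usual and read this Env as cleaved. The ratio fails when both signals lie near background. That happens on 293T cells with JRCSF, which expresses well and behaves as efficiently cleaved but barely stains with VRC01, despite being neutralized by it. There I would compare PGT151 and F105 separately with 2G12 or PGT121. Here I have JRFL and a bright VRC01 signal, so Env is plainly on the surface and the low F105 signal is meaningful. I'll record the ratio and add the plasmid to the stocks.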